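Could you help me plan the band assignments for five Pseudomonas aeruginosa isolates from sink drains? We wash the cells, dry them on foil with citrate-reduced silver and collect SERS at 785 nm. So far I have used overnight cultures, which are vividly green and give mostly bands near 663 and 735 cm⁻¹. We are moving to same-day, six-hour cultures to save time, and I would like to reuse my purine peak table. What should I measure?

Hold off on reusing the table, because the new harvest time could change the main contributor. Drying appears to release the material cells held at harvest, including compounds they normally secrete. Pyocyanin can dominate washed cells at around six hours even when it is insignificant at three hours and in green overnight cultures. Your existing spectra therefore cannot exclude it.

**Build a time course for every isolate.** This matters most, since some isolates may keep their nucleobase pattern. Set the starting optical density to 0.15 and collect early exponential, late exponential and stationary cells, at approximately 3, 6 and 24 hours.

**Equalise the loading.** Adjust all harvests to optical density 0.3 and verify the counts on plates. Overloading can change which molecules reach the silver, so intensity normalisation is no substitute.

**Prepare everything alike.** Give the cells from 1 mL three water washes and combine them with 80 µL of colloid. Leave 10 µL drops on foil for 90–180 minutes. Use a spot about 60 µm wide on the dried ring, or average many locations.

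**Assign from standards.** Record pyocyanin and nucleobases on your colloid and compare complete patterns. Look for pyocyanin around 1350, 1560 and 1600 cm⁻¹, and for guanine-, adenine- and uracil-related bands around 663, 735 and 799 cm⁻¹.

**Locate the source.** Include plain colloid, uninoculated medium and the filtered third wash, as medium can imitate bacteria. Add the supernatant of a cell–colloid mixture that you have not dried. Signals that require dried cells point to release during drying.

**Choose the harvest last.** Take triplicates on three different days. Six hours is often more consistent than 24, but check that it shows what you need.

This guidance comes from a single laboratory, and the intracellular origin has not been measured directly. Recheck it if you change medium or inoculum, and do not extend it to wet samples or other substrates.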